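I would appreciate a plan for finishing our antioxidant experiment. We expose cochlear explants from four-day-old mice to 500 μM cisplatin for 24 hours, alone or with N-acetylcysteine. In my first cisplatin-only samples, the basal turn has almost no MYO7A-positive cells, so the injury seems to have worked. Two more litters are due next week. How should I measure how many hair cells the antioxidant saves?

The standard readout is a tally of MYO7A-positive cells, but at your dose it can report near-total death when nearly all the hair cells are still there. Cisplatin probably halts their protein production, and the stain fades until the drug is removed. I would proceed as follows.

1. Change what qualifies as a survivor, since this matters most. Look for a phalloidin-positive bundle or cuticular plate over a normal nucleus, and include the cell however dark it is for MYO7A. Restain your existing samples if you can.
2. Split each new group. Fix half at the end of treatment and half after another 24 hours in clean medium. Expect MYO7A to come back almost fully even without antioxidant, which is not regeneration.
3. Stain for cleaved caspase-3 and inspect side views. At this concentration, the apoptotic cells tend to be supporting cells beneath the hair cells.
4. Add groups at about 100 μM, where hair cells really die and there is loss to prevent.
5. Report survivors per 100 μm of basal turn, with brightness as a separate measurement.

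Claim protection only if structural counts still favor the antioxidant after washout. Even then, you will have shown only short-term survival.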